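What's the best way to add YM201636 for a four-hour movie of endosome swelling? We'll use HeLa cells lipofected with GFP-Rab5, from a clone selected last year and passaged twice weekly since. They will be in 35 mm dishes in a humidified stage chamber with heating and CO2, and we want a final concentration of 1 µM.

Keeping cells healthy on the stage is the common concern, and your chamber takes care of that. The word "lipofected" made me pause, because whatever lingers from a previous procedure can affect how much of a drug stays in solution. For reasons not established, YM201636 can precipitate readily with transfection reagents. Freshly transfected cells therefore get at least three washes with complete medium, and vacuolation alone can't show that they received the whole dose.

Your clone, however, last met the reagent many passages ago, and the precaution isn't needed for an established stable line. Dilute the drug to 1 µM in warm complete medium, aspirate once, add about 2 mL and start timing. Do the same with matched DMSO for the control.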